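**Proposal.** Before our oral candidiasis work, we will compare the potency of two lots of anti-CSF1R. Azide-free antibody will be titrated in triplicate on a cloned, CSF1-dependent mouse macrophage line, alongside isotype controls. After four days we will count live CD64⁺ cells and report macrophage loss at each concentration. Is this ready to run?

**Review.** Preservative toxicity is the obvious worry, but your antibody contains no azide. I also paused over letting a receptor decide what is removed and a single stain decide what is counted. In unfamiliar material, other lineages may share both and be recorded under the wrong name. The acutely infected tongue does this: four days of blockade removes CD64-high Langerin⁺ dendritic cells, while macrophage-like cells stay near control numbers, for reasons not understood.

That confusion requires a second population, and your wells contain one clone. Every cell lost or counted belongs to a macrophage line that needs CSF1. Run the titration as written, express counts relative to the isotype wells, and compare the lots by their half-maximal concentrations.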